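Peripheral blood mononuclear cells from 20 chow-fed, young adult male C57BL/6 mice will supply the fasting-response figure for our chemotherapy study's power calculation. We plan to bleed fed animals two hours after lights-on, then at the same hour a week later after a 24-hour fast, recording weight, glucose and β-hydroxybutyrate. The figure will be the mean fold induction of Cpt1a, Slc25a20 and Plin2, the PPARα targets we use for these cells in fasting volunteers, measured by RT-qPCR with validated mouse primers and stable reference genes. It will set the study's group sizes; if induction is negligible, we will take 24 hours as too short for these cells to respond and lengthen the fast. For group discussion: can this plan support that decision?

Your qPCR will register three transcripts, relative to reference genes, in whichever mononuclear cells are circulating. Matching the hour controls for circadian phase, mice should still be fed two hours after lights-on, and a week allows recovery from a modest bleed.

The cells sampled may differ, however. Fasting drives mouse monocytes and lymphocytes out of the blood to different degrees, so a changed mixture could mimic or mask induction even with stable reference genes.

A flat result could also arise in a thoroughly fasted animal. These genes report fasting only if the cells can turn rising fatty acids into transcription. Your volunteers' cells can, but PPARα expression differs between species and is low in mouse monocytes, while your samples will be mostly lymphocytes. PPARδ might drive the same genes, so induction is possible, but validated primers do not establish that the response carries over.

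Would more time help? A 24-hour fast is far more severe for a mouse than for a person. By then, liver glycogen should be largely spent and fatty acids should have been elevated for many hours. Your weight, glucose and β-hydroxybutyrate measurements can confirm that state. If they do, negligible induction would point more toward unsuitable markers or shifting cell populations than toward too short a fast. Lengthening it would add stress before chemotherapy and might still give no signal.

So the plan cannot support the rule to lengthen the fast. Run the paired bleeds, judge the fast's adequacy from the metabolic measurements, and count cell subsets in an aliquot of each sample. If there is clear induction that composition cannot explain, use its size and between-mouse variance in the power calculation. If ketotic mice show none, keep the 24-hour fast and choose another readout before setting group sizes.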